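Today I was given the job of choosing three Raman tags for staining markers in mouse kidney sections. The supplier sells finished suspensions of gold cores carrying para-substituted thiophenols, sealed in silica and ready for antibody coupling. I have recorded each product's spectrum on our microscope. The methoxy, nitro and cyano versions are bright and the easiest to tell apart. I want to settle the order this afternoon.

Anyone's first move would be to take the clearest three spectra, and I think that is right here. I would hesitate if I were adding thiols to bare citrate gold. Electron donors such as methoxy can leave that colloid with too little charge to stay dispersed, which calls for ranking by Hammett σp first. These tags, however, arrive already sealed. Silica faces the buffer, and the buried substituent does not set its charge. I will order methoxy, nitro and cyano, couple the antibodies as directed and run my usual single-tag controls.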